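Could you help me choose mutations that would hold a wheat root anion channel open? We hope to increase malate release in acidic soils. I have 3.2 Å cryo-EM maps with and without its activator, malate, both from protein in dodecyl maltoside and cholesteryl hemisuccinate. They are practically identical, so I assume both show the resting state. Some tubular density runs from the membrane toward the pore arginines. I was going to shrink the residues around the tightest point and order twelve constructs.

A list drawn from these maps could target residues around a lipid plug while missing those that respond to malate. Cholesteryl hemisuccinate (CHS) can reach in from the micelle and fill malate sites with its succinate, so your shared state may reflect the additive. Hold the order and work through this plan.

First, check whether the tubular density fits a sterol with its head against the arginines.

Most importantly, extract and purify fresh protein without CHS, changing nothing else, and collect datasets with and without malate. Classify them equally thoroughly around the pore and lateral openings, with symmetry off. Look for classes that lose lipid density or gain malate, even if the backbone hardly moves.

Next, calculate radii with the modeled lipids present and deleted. A constriction that vanishes on deletion is a plug.

Then choose mutations from the malate contacts, lipid contacts and shifting side chains, and test them by patch clamp. That test matters because the precedent is one channel, and native lipid gating is unproven. If CHS removal reveals nothing, pursue membranes under voltage.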